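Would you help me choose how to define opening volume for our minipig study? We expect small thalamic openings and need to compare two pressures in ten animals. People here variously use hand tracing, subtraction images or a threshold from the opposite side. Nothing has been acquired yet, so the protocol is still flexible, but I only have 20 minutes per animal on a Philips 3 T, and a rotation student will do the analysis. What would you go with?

I'd combine subtraction with a threshold from the opposite side, in a script. Hand tracing is too subjective for small openings, and subtraction alone doesn't define an edge.

Acquire matched 3D T1-FFE scans before and after contrast, without an inversion prepulse. Start with 1 mm voxels, TR 15 to 20 ms, shortest TE and a 25 degree flip angle, adjusting coverage to about four minutes. Inject 0.1 mmol/kg gadolinium through a long line and start the second scan five minutes later. Keep the delay from sonication fixed, and prevent recalibration between scans.

Have the script register the pair and calculate percent enhancement. Define opening volume as the connected voxels, within a fixed region around the planned target, exceeding the mirrored region's mean by three standard deviations. Exclude ventricles and vessels, and run the same rule on another untreated region to estimate false positives. Report mean enhancement too, since small volumes are sensitive to the threshold.

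If vessels are hard to separate from leakage in a pilot, try T1-weighted 3D variable-flip-angle turbo spin echo (VISTA or BrainVIEW on Philips) for both scans, since it darkens flowing blood. The benefit varies between setups and may not carry over to minipigs, so check that it reduces false positives and fits your slot.

Lock the settings after the pilot and blind the student to pressure. If you sonicate both thalami to compare pressures within animals, use nearby untreated gray matter as the reference instead.

Watch the Philips export: scaling can differ between series, so convert to floating-point values, for example with dcm2niix, before subtracting.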